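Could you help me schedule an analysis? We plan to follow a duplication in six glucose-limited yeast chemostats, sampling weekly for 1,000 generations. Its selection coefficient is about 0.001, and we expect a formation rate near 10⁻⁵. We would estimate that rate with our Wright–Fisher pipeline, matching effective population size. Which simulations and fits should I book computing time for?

You are describing a continuous process with a simplified model whose structure the fit cannot change. When such a structure gets the timing wrong, the adjustable quantities shift to cover the difference. In chemostats, a variant with an advantage near 0.1 has its formation rate overstated three- to fivefold by Wright–Fisher, even though the curves match.

That bias needs the omitted dynamics to make an appreciable difference to the trajectory, however. Your variant's advantage is a hundred times smaller, and at 0.001 Wright–Fisher performs about as well as an explicit chemostat model.

So book time for your usual pipeline. Match the effective population size, simulate across broad priors, and run six fits, one for each vessel. Report the rates and credible intervals as they come, with no correction factor.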